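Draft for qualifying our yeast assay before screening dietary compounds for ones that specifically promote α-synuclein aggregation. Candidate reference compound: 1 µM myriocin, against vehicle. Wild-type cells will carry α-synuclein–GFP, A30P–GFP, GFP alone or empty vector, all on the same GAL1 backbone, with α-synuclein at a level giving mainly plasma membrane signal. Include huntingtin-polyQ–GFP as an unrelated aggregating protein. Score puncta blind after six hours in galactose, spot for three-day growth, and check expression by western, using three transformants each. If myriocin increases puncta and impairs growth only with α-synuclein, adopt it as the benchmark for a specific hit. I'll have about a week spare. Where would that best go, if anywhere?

Myriocin blocks the first step of sphingolipid synthesis, and the α-synuclein reporter starts out on the plasma membrane. The compound therefore changes the surface holding the reporter, along with the trafficking that maintains it. Puncta could be aggregates, but they could also be ordinary membrane-bound protein collected on endosomes or stalled vesicles.

Counting GFP foci works as an aggregation assay when a protein begins soluble and becomes concentrated mainly by associating with itself, as polyQ does. That inference is weaker for a lipid-binding protein, so I need to see whether any control shares this second route. GFP alone and empty vector cover tag effects and general toxicity. PolyQ covers a broad disturbance of protein quality control. A30P looks like the closest match, but it binds membranes poorly and is largely cytosolic in yeast. All of them could stay negative simply because none sits on the affected membrane.

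Growth doesn't settle it, since an abundant membrane-binding protein could burden sphingolipid-depleted cells without aggregating. Altered GAL1 expression is already addressed by the western, and blind scoring with three transformants handles observer bias and clonal oddities. More replicates or doses would sharpen the same ambiguous result. The risk is adopting a benchmark that steers the screen towards membrane-perturbing compounds, which are plentiful among dietary lipids, saponins and polyphenols.

What would discriminate is an unrelated, nonaggregating protein that also binds the inner face of the plasma membrane through lipids. A GFP fusion to the phosphatidylserine-binding Lact-C2 domain is a practical choice, since it should follow anionic membranes if they redistribute.

I would spend the week putting that control on the same GAL1 backbone and running it beside α-synuclein at comparable membrane signal, with and without myriocin, through both readouts. If it also forms puncta or becomes growth-sensitive, I would reject myriocin as the specific benchmark. If it remains unaffected while α-synuclein alone responds, I would adopt myriocin as a benchmark for α-synuclein-selective puncta and toxicity, which is as much as these readouts establish.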